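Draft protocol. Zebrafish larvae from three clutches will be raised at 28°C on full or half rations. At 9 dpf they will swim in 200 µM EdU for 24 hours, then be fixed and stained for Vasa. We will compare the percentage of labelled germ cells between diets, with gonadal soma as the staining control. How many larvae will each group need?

Comments. Any sample size assumes that the signal tracks division, yet this signal also requires cells to acquire and incorporate a supplied compound. Wherever detection demands something extra, active cases can read as inactive. Some phages, for example, multiply in a bacterium but form no plaques, because that also requires spreading through agar.

Here both diets could score zero, and no number of larvae would reveal a difference. At this age, EdU immersion can miss multiplying germ cells entirely while labelling most neighbouring soma, so your control offers no assurance. Poor incorporation is suspected but unproven. Laboratories' results are mixed, so check before settling on numbers.

1. Pilot EdU in fully fed wild types, and count germ cells at 8, 10 and 12 dpf. Rising counts without labelling mean assay failure.
2. Stain siblings for Vasa and phospho-histone H3 (pHH3), a mitotic marker needing no uptake, using tyramide amplification for pHH3.
3. Score nucleus-wide signal as well as mitotic figures. Roughly half of wild-type germ cells can be positive at 10 dpf, enough for a relative index.
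4. Calculate group sizes from the variation in that index between stage-matched larvae and clutches.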